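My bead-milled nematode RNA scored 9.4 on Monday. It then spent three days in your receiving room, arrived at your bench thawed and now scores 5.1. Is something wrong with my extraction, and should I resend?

Your extraction looks fine, and yes, please resend. A score of 9.4 shows that it gave intact RNA, and thawing during three days in our receiving room is by far the likeliest cause of the drop. I'm sorry that happened at our end.

If you have a frozen aliquot, send that on enough dry ice for three days, early in the week, and email us the tracking number so we can collect it on arrival. Keep some back if possible. Trace RNase can show up once a sample warms, so recheck the aliquot first, and repurify or extract again only if it has also deteriorated.

If the sample is irreplaceable, we can check its DV200 and try an rRNA-depleted library, provided its comparison samples are prepared the same way.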